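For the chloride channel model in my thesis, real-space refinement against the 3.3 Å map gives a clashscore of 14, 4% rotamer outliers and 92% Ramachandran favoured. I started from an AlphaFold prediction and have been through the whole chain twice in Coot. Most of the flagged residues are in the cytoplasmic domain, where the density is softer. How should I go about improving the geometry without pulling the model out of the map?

I'd relax the model in ISOLDE, then refine in Phenix with reference restraints. Most likely, the soft density can't define the cytoplasmic domain and refinement is fitting noise, which more Coot passes won't cure.

- Check for oversharpening first. If the domain becomes continuous in a blurred or locally filtered map, rebuild using that.
- If whole helices sit off-centre, rigid-body fit the AlphaFold domain separately. Outliers clustered in one stretch suggest a register error or flipped peptide.
- In ISOLDE, restrain confident regions to the prediction, settle the whole model briefly, then fix outliers locally.
- Export settings with "isolde write phenixRsrInput". Use the rebuilt model as the reference, with global minimisation and B-factor refinement, but no rotamer grid search or annealing. If clashes return, add hydrogens and lower the map weight.
- Remove loops with no backbone density, and give unresolved side chains common rotamers.

Aim for a clashscore below 6, under 1% rotamer outliers and at least 96% favoured, checking Rama-Z too, since restraints can flatter that percentage. Losing 0.01 or 0.02 in map correlation is fine, but inspect any sharp local drops.

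If the domain still won't behave, try focused classification and local refinement, or keep it as a rigid-body fit and say so in the thesis.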